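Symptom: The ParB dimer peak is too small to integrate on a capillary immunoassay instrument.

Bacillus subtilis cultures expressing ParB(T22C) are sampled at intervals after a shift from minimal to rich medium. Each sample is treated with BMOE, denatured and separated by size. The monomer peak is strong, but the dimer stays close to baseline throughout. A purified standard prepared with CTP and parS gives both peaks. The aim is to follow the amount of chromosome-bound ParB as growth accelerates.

Likely cause: This is the expected trace for ParB with normal CTP hydrolysis. Much of the protein in partition complexes apparently has an open N-terminal gate, so it runs as monomer despite being chromosome-associated. A more sensitive detector still reports conformation. To exclude failed chemistry in cells, process the C-terminal reporter E279C alongside your samples.

What to avoid: Do not introduce E78Q or E111Q to enlarge the peak. These proteins close largely without parS, accumulate off DNA and change the distribution you meant to follow.

Remedy: Repeat the time course with ChIP-qPCR, preferably using untagged ParB and anti-ParB serum. At each time, determine recovery relative to input for every parS site, its flanks and a distant locus. Take a strain lacking parS through the same shift to set the baseline. If you need totals, integrate background-subtracted ChIP-seq signal over the full width of each enriched region, ideally with a spike-in, and report relative occupancy.

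Verification: Image fluorescent ParB at matching times and check whether the fraction in foci supports the trend.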